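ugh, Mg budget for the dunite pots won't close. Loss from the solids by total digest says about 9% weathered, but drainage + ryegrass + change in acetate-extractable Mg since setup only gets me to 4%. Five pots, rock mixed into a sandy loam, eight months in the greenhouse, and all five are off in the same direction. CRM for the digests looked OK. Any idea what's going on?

My best bet is that the 9% is too high, because it's a small difference between large numbers. A 5% shortfall in the dunite content of your samples would explain the whole gap, and a CRM won't catch that. I'd check in this order:

1. The final samples may contain less dunite because fines moved down or grains segregated. Compare Mg with Cr or Ni, which mostly stay put. If they fell too, normalise to them, using a fusion for Cr because chromite resists acid.
2. The starting value may be high, especially if calculated from the recipe, which would shift all five pots together. Digest archived starting mix alongside the final samples on the same dry basis, correcting for any mass change.
3. Your acetate term may be pulling the 4% down. Freshly crushed rock gives up Mg to acetate, probably from fines and fresh surfaces that weathering then removes, so subtracting the setup value can hide real gains. Extract some unused dunite to see whether this is big enough to matter.
4. You may have missed some exported Mg. Check drainage volumes, early flushes, roots and stubble, and acid-rinse the saucers and collectors.

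Secondary Mg phases only explain the gap if you digested separated or pre-leached material, since a bulk digest still counts them. If you did, analyse the removed fraction. If you didn't, exchangeable Mg is also still in the digest, so solid loss should match drainage plus plants alone. Dropping the acetate term widens your gap if it was positive and narrows it if negative.

If that doesn't settle it, dry, weigh, mill and riffle-split a whole pot. Meanwhile, report drainage plus ryegrass as a lower estimate, after subtracting any no-rock control, and list the initial and final acetate pools separately.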